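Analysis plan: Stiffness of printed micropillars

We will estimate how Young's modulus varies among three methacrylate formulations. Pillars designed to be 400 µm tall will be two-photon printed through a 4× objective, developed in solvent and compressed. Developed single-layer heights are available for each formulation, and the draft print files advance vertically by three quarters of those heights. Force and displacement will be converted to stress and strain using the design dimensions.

A quick ranking could mistake badly joined layers for soft material. Single layers can suggest spacings roughly five times too wide, leaving pillars shortened, warped or lost after development. Because that factor is uncertain across resins, we will first print 400 µm blocks of each formulation, sweeping spacing to below a tenth of the draft value. After development and side imaging, we will select the widest spacing that reliably preserves shape and height. Failures will prompt closer layers, since greater exposure is unlikely to repair them. Modulus calculations will use intact pillars and their measured dimensions.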